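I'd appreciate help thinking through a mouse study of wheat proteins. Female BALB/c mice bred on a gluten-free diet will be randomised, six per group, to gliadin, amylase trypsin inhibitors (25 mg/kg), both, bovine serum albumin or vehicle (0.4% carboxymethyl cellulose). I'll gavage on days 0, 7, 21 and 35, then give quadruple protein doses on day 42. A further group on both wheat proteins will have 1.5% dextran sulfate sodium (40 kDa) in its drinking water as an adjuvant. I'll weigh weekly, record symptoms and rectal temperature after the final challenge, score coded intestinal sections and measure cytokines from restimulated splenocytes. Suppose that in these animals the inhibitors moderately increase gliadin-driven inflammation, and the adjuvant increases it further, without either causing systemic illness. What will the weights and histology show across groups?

Gliadin supplies the antigen in mice that have never met it in their diet, and amylase trypsin inhibitors amplify the response by stimulating innate cells through TLR4. DSS weakens the epithelial barrier, mainly in the colon. Histology registers these local effects readily, whereas weight falls only when illness is enough to reduce feeding or cause substantial fluid loss.

DSS could affect weight by putting mice off their water, but that would need a large, sustained drop in drinking. Mice generally accept 1.5%, a mild dose for the relatively resistant BALB/c strain, and intake usually falls once animals become sick, which yours do not. Modest differences in drinking would add some scatter to the DSS dose without changing the pattern.

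Expect the weights to be stable or rise gradually in all groups, with overlapping curves. The DSS group might lag slightly, but six mice weighed weekly are unlikely to show a clear difference.

The histology should be graded. Vehicle and albumin groups should look essentially normal, and inhibitors alone should give little or mild infiltration. Gliadin alone should produce mild inflammation, and the combination should produce more lamina propria infiltration and intraepithelial lymphocytes, perhaps with some villus shortening. The combination with DSS should score highest, with its additional epithelial and crypt injury most evident in the colon. Neighbouring groups may overlap, but the overall picture will be increasing intestinal inflammation in mice that keep their weight.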